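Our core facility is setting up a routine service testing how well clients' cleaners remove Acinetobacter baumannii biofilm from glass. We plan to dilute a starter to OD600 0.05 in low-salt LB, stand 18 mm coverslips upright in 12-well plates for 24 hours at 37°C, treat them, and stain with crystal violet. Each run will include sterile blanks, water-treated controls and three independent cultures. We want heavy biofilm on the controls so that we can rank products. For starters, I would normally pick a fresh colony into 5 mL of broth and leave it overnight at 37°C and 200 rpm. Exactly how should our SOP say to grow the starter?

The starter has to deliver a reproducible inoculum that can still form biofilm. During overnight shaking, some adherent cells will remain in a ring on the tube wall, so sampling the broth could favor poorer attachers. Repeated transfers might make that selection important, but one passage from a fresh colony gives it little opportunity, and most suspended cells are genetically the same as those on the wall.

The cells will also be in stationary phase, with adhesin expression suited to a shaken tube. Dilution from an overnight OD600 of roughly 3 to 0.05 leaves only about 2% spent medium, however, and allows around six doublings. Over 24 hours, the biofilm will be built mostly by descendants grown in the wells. That makes it tempting to assume the starter's history is erased, but counting doublings does not show whether the founders' condition affects how a biofilm gets established. Nothing in the description says that it does, or which kind of starter would win. Limited experimental evidence in this organism, and not any such calculation, indicates that starters grown without shaking can yield much heavier 24-hour biofilm on glass than shaken starters diluted to the same OD. This service uses that species, surface and incubation time, and thin controls would leave less room to rank cleaners.

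The SOP should therefore specify: “Pick a fresh colony into 5 mL of low-salt LB for each independent culture. Leave at 37°C for about 24 hours with no agitation. At harvest, vortex to disperse any pellicle, read OD600, and dilute straight to 0.05 in fresh low-salt LB for the wells.”

Before taking client samples, confirm the benefit in the facility's strain by staining untreated coverslips from static and shaken starters, matched for age and OD, with three cultures of each.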